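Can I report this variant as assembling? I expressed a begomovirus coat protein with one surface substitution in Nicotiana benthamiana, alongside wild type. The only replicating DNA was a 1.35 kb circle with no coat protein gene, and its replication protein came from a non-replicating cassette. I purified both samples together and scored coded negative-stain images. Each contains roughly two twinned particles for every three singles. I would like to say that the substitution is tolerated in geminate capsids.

A hasty answer might dismiss your twinned particles as lookalikes, and so throw away a sound result. That worry belongs to experiments with full-length DNA, about 2.7 kb. There, even a protein unable to build the geminate interface can make abundant "doubles", two separate isometric shells that probably share one DNA molecule. They band like wild type, so only pairs with a straight junction across their full width can be counted as geminate.

Your only replicating circle is 1.35 kb. Half-length DNA fits inside one isometric shell, leaving no excess to tether a second. An interface-defective protein would be expected to give only singles under these conditions, whereas yours makes twins as readily as the control does.

Go ahead with your usual count. Divide twinned particles by twinned plus single particles, which gives about 0.4 for each protein, and report the totals, the DNA length and representative images. The singles are normal for wild type with DNA of this size. You can say that the substitution is tolerated in this system.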